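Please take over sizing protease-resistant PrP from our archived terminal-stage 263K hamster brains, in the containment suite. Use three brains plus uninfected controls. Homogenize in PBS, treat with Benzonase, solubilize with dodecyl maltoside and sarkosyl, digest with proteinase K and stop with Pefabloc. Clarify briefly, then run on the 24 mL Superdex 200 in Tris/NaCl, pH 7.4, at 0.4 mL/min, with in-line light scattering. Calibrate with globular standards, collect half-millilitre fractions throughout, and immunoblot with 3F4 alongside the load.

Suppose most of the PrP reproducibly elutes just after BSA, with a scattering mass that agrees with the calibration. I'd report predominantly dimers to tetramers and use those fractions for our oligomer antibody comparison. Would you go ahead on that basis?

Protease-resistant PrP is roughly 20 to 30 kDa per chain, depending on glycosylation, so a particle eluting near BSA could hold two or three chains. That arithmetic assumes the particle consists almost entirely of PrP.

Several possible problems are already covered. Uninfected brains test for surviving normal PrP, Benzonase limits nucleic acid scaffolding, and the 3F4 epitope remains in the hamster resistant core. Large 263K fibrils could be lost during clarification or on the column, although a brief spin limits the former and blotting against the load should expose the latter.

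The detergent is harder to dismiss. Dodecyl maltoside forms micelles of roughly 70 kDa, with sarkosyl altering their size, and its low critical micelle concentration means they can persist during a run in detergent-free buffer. Empty micelles could thus dominate the scattering near BSA, and being compact, they would agree with the globular standards whatever the size of the PrP beside them.

The claim then rests on the untested assumption that PrP passes through the resin without binding. Consider what a large 263K aggregate would experience after injection. Excluded from the pores, it would pull ahead of the detergent into plain Tris and salt, where such material is poorly soluble and readily sticks to surfaces. It could lodge there until the slower micelles arrived to free it, and then emerge with them, though labs' findings differ on whether large aggregates really elute this late. Blotting against the load would not expose this, because the protein would be delayed without being lost. Since protease resistance in terminal brain usually goes with aggregation, I find this at least as plausible as a sample made mostly of dimers to tetramers. Your supposed oligomers could be many times larger than their label.

I would not report that size or begin the antibody comparison yet. Particle size can differ with source and handling, so check each preparation by running both load and peak on detergent-containing sucrose velocity gradients, alongside monomeric PrP, BSA and thyroglobulin. Small oligomers should remain near the top with BSA. If most PrP travels as far as thyroglobulin or beyond, report large multimers that elute anomalously late, and do not use those fractions as oligomers.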